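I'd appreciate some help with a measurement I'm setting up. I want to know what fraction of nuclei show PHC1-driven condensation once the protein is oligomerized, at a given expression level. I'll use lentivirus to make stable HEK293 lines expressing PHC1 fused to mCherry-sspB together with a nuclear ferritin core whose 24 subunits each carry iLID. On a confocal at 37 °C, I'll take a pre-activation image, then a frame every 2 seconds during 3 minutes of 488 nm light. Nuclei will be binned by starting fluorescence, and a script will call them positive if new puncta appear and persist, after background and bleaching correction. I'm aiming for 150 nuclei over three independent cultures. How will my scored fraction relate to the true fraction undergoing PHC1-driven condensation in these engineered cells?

Your comparison is each nucleus against its own pre-activation image, so it helps to ask what changes with the light besides PHC1 oligomerization. One thing is that up to 24 mCherry-sspB tags gather on each core. If that alone made puncta, you would count them as PHC1-driven, and baseline subtraction would not remove them. However, each sspB binds one iLID and cannot bridge cores, and mCherry is essentially monomeric. A decorated core is a small, diffusing particle, and building a visible condensate requires appreciable attraction between such particles. The tags supply little at ordinary lentiviral expression, whereas PHC1 has a polymerizing SAM domain well suited to linking them. A matched mCherry-sspB line would document this, and I would expect it to stay diffuse.

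The later frames have also received more light. Your correction restores mean intensity but cannot restore lost signal-to-noise, so very faint puncta could be missed, as could those outside the focal plane. To change a nucleus's score, though, essentially all its new puncta would have to escape detection. That is plausible near the condensation threshold, but unlikely once several bright foci form.

PHC1 can also form bodies before activation, and a nucleus in which those merely grew would score negative. This should again matter mainly near threshold, since rapid activation throughout the nucleus should nucleate additional puncta at higher concentrations. Requiring new, persistent puncta properly keeps existing bodies and transient noise from counting.

Your scored fraction should therefore be a good estimate of the true fraction undergoing light-induced, PHC1-driven condensation within three minutes in each expression bin, with perhaps a slight undercount near threshold and no meaningful inflation from the tags. Both core concentration and the PHC1-to-core ratio set that threshold, so bin on both components if your core is fluorescently labelled.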